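After six days without serum, purified rat insulin-producing cells are nearly all alive, yet a steroid that would have made them divide on day one no longer does. Nobody knows why, but a late first dose makes an active compound look useless.

A certain bacterial respiratory mutant fails in defined broth when taken straight from blood agar. After a passage on a solid version of that broth, it grows almost normally in the liquid. This too is unexplained. In both cases, an identical test gives different answers depending on what preceded it.

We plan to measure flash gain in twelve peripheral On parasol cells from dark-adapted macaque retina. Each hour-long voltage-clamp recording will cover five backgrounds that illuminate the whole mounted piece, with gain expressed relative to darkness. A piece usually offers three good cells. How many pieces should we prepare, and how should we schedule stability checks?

The schedule depends on whether living tissue gives the same baseline after different experiences. Often it does not, because physiological states outlast their causes.

| System | Fixed test | Variable history |
|---|---|---|
| Rat cells | Steroid dose | Days in culture |
| Bacteria | Defined broth | Previous agar |
| Retina | Flash in darkness | Earlier backgrounds |

The direction of the error is particular to retina. Darkness suppresses weak responses nonlinearly, holding gain slightly below its peak, and exposure appears to weaken this suppression even with negligible bleaching. Later dark readings can therefore run high, hiding rundown or lowering the next cell's normalized gains. Unlike the bacteria, the retina has no established corrective step, since its recovery time is poorly known.

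Prepare twelve pieces plus spares, one per cell. Collect all dark responses first, at several flash strengths, and normalize only to that initial measurement. Immediately measure gain near 0.05 isomerizations per rod per second, where weak responses are linear. Repeat this reference with fixed flashes after each test background, and exclude stretches with persistent shifts beyond trial-to-trial uncertainty.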